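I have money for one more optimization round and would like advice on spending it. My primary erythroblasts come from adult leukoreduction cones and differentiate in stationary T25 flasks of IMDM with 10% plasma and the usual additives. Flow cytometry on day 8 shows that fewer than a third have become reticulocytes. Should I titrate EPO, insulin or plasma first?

Test the base first. IMDM can itself limit differentiation despite the plasma, whereas human plasma-like medium (HPLM) can roughly double day 8 enucleation and give more cells. It needs only 3 U/mL EPO, 500 µg/mL holo-transferrin and 2% human serum, with medium changes on days 3 and 6. The evidence is still limited, so run at least three donors in both bases, keeping supplements, density and feeding identical. On day 8, pick whichever gives the greater yield: viable cells × enucleated fraction ÷ cells seeded.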